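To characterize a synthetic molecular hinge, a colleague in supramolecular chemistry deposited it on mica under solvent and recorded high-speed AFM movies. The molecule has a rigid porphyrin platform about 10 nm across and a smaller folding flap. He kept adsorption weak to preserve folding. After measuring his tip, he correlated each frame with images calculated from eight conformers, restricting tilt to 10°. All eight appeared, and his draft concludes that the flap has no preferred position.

That conclusion needs another analysis. A weakly held platform can slide between successive lines, giving it a serrated boundary. Whole-image correlation may select conformers for how well they fill those serrations, making one flap position look like many. His tip measurement and tilt restriction leave this mechanism intact.

He should first sample the folding path by molecular dynamics, cluster it, and render clean and distorted image pairs with varied tips and poses. Each distorted line needs an independent Gaussian shift from the initial pose. Starting standard deviations are 0.9 nm, 2.5° of tilt and 5° of spin, with ceilings of 1.2 nm, 5° and 10°. Weak adsorption may require more, so the observed serrations should set the final range.

A vision transformer can then learn states and clean images from at least a million noisy, min–max-scaled examples, minimizing cross-entropy plus 100 times the mean squared reconstruction error. He should classify first and fit only the selected conformer's orientation to the denoised frame.

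Performance on synthetic hinges is unestablished. He should challenge both methods with distorted images from reserved trajectories, combine confused states, and recount.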